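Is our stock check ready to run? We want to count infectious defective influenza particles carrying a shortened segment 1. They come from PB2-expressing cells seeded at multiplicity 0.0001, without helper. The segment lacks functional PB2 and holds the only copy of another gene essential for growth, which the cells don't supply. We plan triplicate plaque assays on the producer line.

You are inferring a component's presence from growth, which gives an overcount if growth can proceed without it. That is the danger with ordinary interfering segments: the cells replace their protein, and very low multiplicity can leave titers normal but interfering RNA scarce, probably because particles lacking the segment multiply.

Your segment, though, remains essential. A particle that loses it also loses a gene available nowhere else, and cannot form a plaque alone.

Go ahead as planned. Plate tenfold dilutions, count wells with clearly separated plaques, and report the mean as infectious segment-carrying particles per millilitre.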